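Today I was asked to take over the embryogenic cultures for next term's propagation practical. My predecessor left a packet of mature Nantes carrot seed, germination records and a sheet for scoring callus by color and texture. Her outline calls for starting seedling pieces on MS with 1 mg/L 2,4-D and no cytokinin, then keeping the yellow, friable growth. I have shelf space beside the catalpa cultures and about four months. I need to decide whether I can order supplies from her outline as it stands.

My first question is whether this material suits an auxin-led start. I would doubt it for mature Catalpa bungei embryos, where 2,4-D with little cytokinin tends to produce brown callus that dies after transfer. For those I would use MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, then take the green, compact callus through DKW and back to MS salts.

But this packet is carrot, which reliably forms embryogenic callus on 2,4-D and develops embryos once it is removed. I have no reason to change the outline, so I will proceed as follows.

1. I will surface-sterilize the seed with a brief dip in 70% ethanol followed by dilute bleach, and rinse it well in sterile water.

2. I will germinate it on hormone-free MS at 25°C, allowing one to two weeks for usable hypocotyls.

3. I will cut these into pieces about 1 cm long and lay them on MS with 1 mg/L 2,4-D, 3% sucrose and 0.8% agar at pH 5.8. They will stay in the dark, spread over several dishes in case of contamination.

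4. After about four weeks, I will fill in the score sheet and move pale yellow, friable callus onto the same medium for another three weeks.

5. I will rinse small clumps in hormone-free liquid MS to reduce auxin carryover, then spread them thinly on hormone-free plates. Some callus will stay on 2,4-D as stock.

6. Over the following two to four weeks, I will look for globular, heart and torpedo stages under the dissecting microscope and reserve the productive lines for the class.

That comes to roughly three months, which leaves a little slack. I can place the order as she wrote it.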